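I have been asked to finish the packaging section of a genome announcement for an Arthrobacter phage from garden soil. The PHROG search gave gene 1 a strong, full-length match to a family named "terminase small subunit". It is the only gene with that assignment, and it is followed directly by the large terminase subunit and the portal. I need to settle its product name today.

Is there any reason to doubt this name? A strong match can carry a wrong label when the family itself is misnamed. The warning signs are a duplicated role, neighbors from another pathway and structural matches supporting that pathway, as with phrog_800, a probable kinase once labelled as a terminase subunit.

Here, though, the sole candidate sits immediately before the large subunit, just where I would expect it. Nothing suggests a competing function. I will keep "terminase small subunit", cite the release and describe its predicted role in DNA packaging.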